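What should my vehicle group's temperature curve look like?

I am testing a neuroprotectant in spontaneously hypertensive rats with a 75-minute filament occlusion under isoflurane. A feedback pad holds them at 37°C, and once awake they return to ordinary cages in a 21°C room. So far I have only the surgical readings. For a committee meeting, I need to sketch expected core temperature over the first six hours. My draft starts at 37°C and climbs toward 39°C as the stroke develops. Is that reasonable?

Best answer: Draw a dip instead. Start at 37°C, fall to roughly 34.5°C about 45 minutes after waking, and return gradually over a few hours. Make the group mean slightly shallower, since rats bottom out at different times.

Isoflurane opens skin vessels and suppresses heat production. Although it clears quickly, temperature regulation can stay impaired after the pad is gone, so even vehicle rats cool.

Don't count on fever to cancel this. Even with postoperative warming, expect only about 37–38°C in this strain. Fever can follow hypothalamic ischemia, which depends on your filament and occlusion time.

The dip's size is extrapolated from rats without stroke, so pilot both shams and stroke animals with implanted loggers reading every five minutes, and record cage-side air temperature. Rectal checks beginning at two hours can miss it.

For the main experiment, put each cage half over a 37°C mat for about six hours. Log through 24 hours and extend warming if needed. Cooling itself protects the brain, so confirm any drug benefit at measured normal temperature.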